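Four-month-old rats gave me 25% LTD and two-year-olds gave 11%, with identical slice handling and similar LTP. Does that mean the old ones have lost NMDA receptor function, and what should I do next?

No, not on this evidence. Similar LTP argues against a general loss of NMDA receptor function, although it doesn't exclude one, because strong induction can mask a deficit and L-type calcium channels contribute more to LTP in aged rats. Aged CA1 can even be more susceptible to LTD, so first confirm that your result holds with animals as the unit of analysis.

Assuming these are CA1 fields and 1 Hz trains, I would consider these explanations in order:

- The old slices need longer to recover. LTD can take hours to emerge after slicing, and longer in aged tissue, so even identical handling can give a gap at three to five hours that later closes. Timing may differ in your conditions, so plot LTD against time since dissection for each age. Then induce at five to seven hours, checking that both have plateaued. Report early and late results separately, since either might better reflect the living brain.
- The induction threshold has shifted. LTD at different ages is sensitive to the calcium to magnesium ratio and the protocol. Compare 900 single pulses at 1 Hz with 900 pairs at a 50 ms interval, using 2.5 mM calcium and 1.3 mM magnesium. Repeat the train to see whether both ages reach the same floor.
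- The old slices receive less effective drive. Identical handling doesn't guarantee equal health or synapse numbers. Plot fEPSP slope against fiber volley, and check whether LTD tracks baseline response size.
- The mechanism differs. Aged LTD can rely more on mGluRs or L-type channels, so test both ages with 50 µM D-AP5.
- NMDA receptor responses really are smaller, as is common with aging, or signaling downstream has weakened.

If the gap persists, the quickest direct test is to record an input-output curve, then isolate the NMDA fEPSP with 10 µM NBQX and 50 µM picrotoxin in 0.1 mM magnesium, with CA3 cut away. Compare both components at matched fiber volleys, and confirm the isolated response with D-AP5. A selectively smaller NMDA component supports your idea, while a proportional fall in both suggests fewer functioning synapses. If it is smaller, try rescuing LTD with 10 to 100 µM D-serine. This can also close a temporary early gap, so rescue doesn't prove lasting loss. If the component is normal, pursue the induction threshold and downstream signaling.

Interleave the ages, and run these conditions on sister slices at matched times to get the most from each old rat.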